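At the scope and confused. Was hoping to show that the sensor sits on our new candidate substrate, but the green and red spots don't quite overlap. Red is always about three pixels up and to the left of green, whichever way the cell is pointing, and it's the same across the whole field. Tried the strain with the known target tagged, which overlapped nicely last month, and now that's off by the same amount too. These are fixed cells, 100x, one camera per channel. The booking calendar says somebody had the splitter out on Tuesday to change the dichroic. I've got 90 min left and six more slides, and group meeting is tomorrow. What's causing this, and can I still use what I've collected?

Your two cameras are almost certainly out of register after Tuesday's dichroic change. A biological offset would turn with the cell, and your known target wouldn't have moved too. Your data should be fine, because a uniform shift is easy to correct.

Leave the splitter and cameras alone, so one calibration covers everything, and use the time like this:

- Spend ten minutes imaging multicolour beads, such as 100 nm TetraSpeck, with the same objective and settings. Take several fields, with beads out to the corners and a short z stack to check focus between channels.
- If you have no beads, take several fields of the known target strain instead.
- Image your six slides at about ten minutes each, then repeat the calibration to check for drift.

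Tonight, measure the average offset between spot centres in the calibration images and apply it to copies of the red channel, using Translate in Fiji. Use an affine registration if the corners still disagree. Check it on control fields you didn't use for the fit, and never align on the candidate itself, since that builds in the answer.

Tomorrow, show the control and candidate before and after correction. Overlap supports colocalisation, though binding will need a test such as a phosphosite mutant. Tell the facility manager too, since everyone's images since Tuesday may be affected.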